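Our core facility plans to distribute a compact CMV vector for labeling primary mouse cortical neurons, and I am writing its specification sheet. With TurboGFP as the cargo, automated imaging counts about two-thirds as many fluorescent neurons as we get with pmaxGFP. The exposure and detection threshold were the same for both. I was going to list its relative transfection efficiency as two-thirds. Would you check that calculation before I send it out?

That figure charges your vector for a difference in cargo. Your software counts neurons that exceed a brightness threshold, and the two GFPs do not clear it equally. Although they are close relatives, exchanging pmaxGFP's aggregating protein for nonaggregating TurboGFP reduces brightness and the apparent transfection rate. Identical camera settings cannot remove that bias.

Make one more plasmid by replacing the kit's reporter with your TurboGFP, keeping your translation start context. Transfect sister cultures with equal molar amounts of the facility vector, the modified kit vector and the original. Set the threshold using neurons given a nonfluorescent plasmid, and repeat with fresh preparations on other days.

The number for your sheet is the facility vector's percent positive divided by the modified kit vector's, calculated within each day. Give the corresponding intensity ratio too, and label both as relative expression, since neither measures uptake.

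Dividing the modified kit vector's result by the original's shows what the reporter costs. The evidence on this effect is thin, so use that measurement in your neurons instead of borrowing a correction factor.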